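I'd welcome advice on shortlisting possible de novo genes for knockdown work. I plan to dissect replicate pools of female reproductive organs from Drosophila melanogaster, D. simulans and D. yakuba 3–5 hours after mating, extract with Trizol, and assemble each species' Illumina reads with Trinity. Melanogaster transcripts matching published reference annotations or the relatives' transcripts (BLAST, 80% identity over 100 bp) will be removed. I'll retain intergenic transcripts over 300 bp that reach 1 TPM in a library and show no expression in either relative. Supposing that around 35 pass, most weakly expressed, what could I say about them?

The obvious reading is that you have about 35 unannotated intergenic transcripts detected in the reproductive tract of recently mated D. melanogaster females, but not in the same tissues of two relatives. These are reasonable de novo gene candidates, and weak expression is what you would expect of young genes.

One thing that can undo a claim of species specificity is a gap, misassembly or unalignable stretch in a relative's reference genome. For that to generate your list, however, you would need to be scoring absence by failure to match those genomes. You are comparing transcripts assembled directly from each species' reads, and Trinity can recover an expressed sequence whether or not its locus appears in a reference. Divergence is also unlikely to hide many counterparts. As a rough guide, alignable sequence is about 95% identical in D. simulans and 85–90% in D. yakuba, and a single 100 bp match at 80% in either species removes the candidate.

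What your screen measures is expression in these tissues at this time. Establishing the origin of an individual gene is the usual next stage: locate the syntenic region in both relatives, confirm that it is noncoding, and exclude duplication or transposon origin. Protein coding and function also remain to be tested. For knockdown, I would rank candidates by consistent expression across replicate pools, margin above 1 TPM and availability of a unique target sequence, then confirm the leaders by RT-qPCR in all three species.

The straightforward reading holds. Reference genome quality is not a credible explanation for this list, and you can describe the 35 as putative de novo genes with melanogaster-specific expression in your samples and take the best-supported ones forward.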